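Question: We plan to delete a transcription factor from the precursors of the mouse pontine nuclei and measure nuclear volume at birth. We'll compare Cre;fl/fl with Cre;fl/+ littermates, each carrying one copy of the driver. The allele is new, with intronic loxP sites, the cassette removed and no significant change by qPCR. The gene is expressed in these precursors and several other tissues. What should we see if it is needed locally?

Best answer: Most people will bring up Cre toxicity, but both your groups carry the same dose of the driver. What they don't share is the groundwork for the deletion, since only one has both gene copies modified in every cell.

Setting up an effect can disturb a system enough to imitate it. When chemists feed acid and base into a shallow well to switch a surfactant on and off, the resulting swirls seem to be the surfactant's work. Yet they also form when no surfactant can be made, possibly because the feeds differ in density.

Your insertions correspond to those feeds. A local requirement should give small or missing nuclei, but so could insertions that disable the gene everywhere. You might then credit Cre with a phenotype to which it contributed nothing.

A floxed allele can be nearly dead before recombination, even when it is intronic, cassette-free and unremarkable by qPCR. Your comparison can't show where the gene acts until you examine Cre-negative fl/fl animals beside wild type. Measure their nuclei at birth, and detect transcript and protein on adjacent sections before any loss begins. A sound allele with a local requirement should leave them normal. Transcript without protein points to a defective allele, and if their nuclei also match the knockouts', report a constitutive hypomorph whose site of action remains open.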